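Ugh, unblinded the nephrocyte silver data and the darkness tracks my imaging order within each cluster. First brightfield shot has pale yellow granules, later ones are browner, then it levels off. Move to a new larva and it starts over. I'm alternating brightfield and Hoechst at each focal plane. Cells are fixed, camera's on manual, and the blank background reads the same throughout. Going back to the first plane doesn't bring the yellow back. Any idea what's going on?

Most likely your Hoechst excitation is permanently browning the granules, probably by photoreducing silver, much like exposing photographic paper. Each exposure lights the whole depth of the cluster, so later planes darken before you photograph them. That fits the plateau, the irreversibility and the reset with each larva, while the steady background argues against lamp or camera drift.

To check, take repeated brightfield shots of one plane in a fresh cluster with the fluorescence shutter closed. Then give it your usual Hoechst dose and shoot again. A jump after Hoechst settles it, especially if you close the field diaphragm and only the lit patch browns. If it darkens in brightfield alone, dim the lamp, add a UV-blocking or yellow long-pass filter, and shutter between frames.

For the rerun, brown the granules deliberately, since yellow ones are easy to miss. Keep preps dark, find cells in dim brightfield and record Hoechst first with equal exposures, as UV can bleach it. Then give every cluster the same timed exposure through the DAPI cube before its brightfield stack, keeping the optics constant and avoiding overlaps. Try 10 seconds with a 100 W mercury lamp and 40× objective, but lamps differ, so use the time at which a spare control stops darkening. Larvae raised without silver should show no brown granules.

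From the existing data, compare only frames that had reached the plateau, or rephotograph the slides after developing them all. Earlier frames may still serve for location, but can undercount faint granules. I wouldn't correct by imaging order or treat the plateau as silver content without independent validation.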